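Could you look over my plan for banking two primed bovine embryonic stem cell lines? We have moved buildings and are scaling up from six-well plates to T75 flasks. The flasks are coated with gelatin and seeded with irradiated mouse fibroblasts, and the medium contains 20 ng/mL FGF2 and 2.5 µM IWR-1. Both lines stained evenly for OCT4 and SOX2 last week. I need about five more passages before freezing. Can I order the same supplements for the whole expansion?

Yes, order the same supplements, including IWR-1. Its necessity is worth retesting when cells leave feeders, which probably supply the WNT it counters. On vitronectin with FGF2 and Activin A, bovine cells can keep OCT4 and SOX2 without it for at least four passages unless WNT is deliberately activated. Results differ between labs, so if you ever make that move, check by withdrawing IWR-1 with and without CHIR99021.

Your flasks still contain mouse fibroblasts, however. A larger vessel does not remove their signals, and you should expect to lose both markers within four to five passages if you omit the inhibitor. Go ahead with an ordinary expansion.

1. Seed the feeders at your usual density per square centimeter.
2. Keep FGF2 at 20 ng/mL and IWR-1 at 2.5 µM at every feed.
3. Split on your established schedule, watching growth and colony shape.
4. Stain a sister culture for OCT4 and SOX2 at the final passage.
5. Run your routine karyotype and mycoplasma checks, freeze the bank, and thaw one vial to confirm recovery.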